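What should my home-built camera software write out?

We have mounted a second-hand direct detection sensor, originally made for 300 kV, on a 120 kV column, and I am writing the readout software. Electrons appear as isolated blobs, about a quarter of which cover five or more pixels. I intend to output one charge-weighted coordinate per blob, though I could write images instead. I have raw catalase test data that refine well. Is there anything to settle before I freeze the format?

Yes, make sure the format can keep the footprints of the big blobs. Their faint outer charge, which probably comes from electrons scattering back through the sensor, pulls a charge-weighted coordinate away from where the electron entered. The brightest pixel is clearly better for them, and an evenly filled footprint is better yet. The unweighted geometric centre is the worst choice.

1. Gain-correct and threshold the sparse frames, then collect connected pixels into blobs.

2. Make a catalase reconstruction for each blob size, holding the number of events, the particles and the alignments constant. Put the boundary where the half-map Fourier shell correlation (FSC) falls off sharply. Start by calling five pixels large.

3. Below the boundary, write one count at the sub-pixel centroid, as you intended.

4. For a large blob of N pixels, write 1/N into every pixel. This is the change that matters most. The electron still counts once, but contributes much less high-frequency noise. You can experiment with shares of I^p/ΣI^p, where I is pixel intensity, but the uniform p = 0 is the sensible default.

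5. If storage forces you to use single points, save each large blob's brightest pixel with a flag. Form separate small-event and large-event images. Before adding them, multiply the large-event Fourier transform by w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC), measured at equal counts. Filled footprints gain little from this filter.

6. Using all events and unchanged alignments, plot the SNR ratio of the new output to centroid-only output. Expect roughly a fifth more at half Nyquist, rising at finer detail. A knife-edge measurement may be too unstable to show it.

7. Rerun everything from motion correction, so that alignment benefits too.

Both the boundary and the ranking come from a single detector model, so verify them on your sensor before committing. No counting rule will remove your column's chromatic aberration.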